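Tests for gene flow are meant to tell us whether species have interbred. With a weak signal and one sequence per species, several small sets of species can all say yes, and the full set say no. Possibly the sequences blend parental copies, or population sizes are poorly estimated.

Now take vaccines, compared by how well rabbit antibodies inhibit a parasite. Stored sera can give much the same potency on retesting, yet new rabbits given the identical vaccine give another value. Nobody knows why. In both fields, the reassuring repeat leaves untouched something on which the answer depends.

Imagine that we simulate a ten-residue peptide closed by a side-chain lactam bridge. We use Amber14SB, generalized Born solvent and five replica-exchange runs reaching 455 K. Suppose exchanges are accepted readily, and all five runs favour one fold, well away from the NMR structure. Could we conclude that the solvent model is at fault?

Ask what we actually varied. Like the small species sets, our five runs have the same limitations, and rerunning them is like reassaying the stored sera. They can be consistent and wrong together. The resemblance is one of logic, and the mechanism has to come from peptide work. In head-to-tail rings, leaving a fold can take a joint flip of adjacent ψ angles, too rare under Amber14SB even at this ceiling. Our lactam might behave likewise, in which case we would be blaming water for a failure to explore.

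So we cannot yet accuse the solvent. Follow the angles that differ from experiment, and raise the ceiling until they cross repeatedly. Then, one change at a time, try simulated tempering and Amber96 ψ parameters. Blame the model only if the fold stays dominant despite reversible crossings. For a prediction, pool equal numbers of 300 K frames across protocols and take the largest cluster, because protocols tend to share the native fold and differ in their mistakes.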